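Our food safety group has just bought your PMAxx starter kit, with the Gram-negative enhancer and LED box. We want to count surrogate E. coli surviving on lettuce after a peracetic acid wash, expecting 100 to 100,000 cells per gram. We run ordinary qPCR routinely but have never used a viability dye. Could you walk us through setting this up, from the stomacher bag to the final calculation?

Concentrate the cells, treat with PMAxx, and quantify against standards made in lettuce. Plate alongside at first, because peracetic acid can kill without opening membranes, making the dye overestimate survivors.

- Stomach 25 g in 225 mL of buffered peptone water with 0.1% sodium thiosulfate immediately after washing, to stop the killing. Use a filter bag for one to two minutes.
- Spin 50 mL at 300 × g for two minutes to remove debris, then pellet the supernatant at 8,000 × g for ten minutes. Wash and resuspend in 800 µL of PBS.
- Split into two clear tubes and add 100 µL of 5X enhancer to each. In dim light, dilute the 20 mM PMAxx to 2.5 mM in water and add 5 µL to one tube, giving 25 µM. The other measures total target DNA.
- Rock for ten minutes in the dark, then illuminate in the LED box for 15 minutes, mixing halfway.
- Pellet, extract DNA, elute in 50 µL and run 5 µL in triplicate with an inhibition control. A single-copy target of about 200 to 400 bp gives better dead-cell suppression than a very short one.

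For standards, spike lettuce homogenate with tenfold dilutions of a fresh, plate-counted culture and process identically, including dye. Plot Cq against log CFU added per tube equivalent, which builds in recovery losses. Each tube represents 2.5 g, so divide by 2.5 for CFU equivalents per gram. Log reduction is log10 of the count before washing divided by the count after.

At 100 cells per gram, expect only about 25 copies per reaction before losses, so use plating or MPN if detection is patchy.

Before real samples, test uninoculated lettuce and live, heat-killed and peracetic acid-killed spikes. Aim for a dye shift under one cycle for live cells and at least eight for heat-killed cells. The acid-killed shift sets the largest reduction you can measure, at 3.3 cycles per log.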